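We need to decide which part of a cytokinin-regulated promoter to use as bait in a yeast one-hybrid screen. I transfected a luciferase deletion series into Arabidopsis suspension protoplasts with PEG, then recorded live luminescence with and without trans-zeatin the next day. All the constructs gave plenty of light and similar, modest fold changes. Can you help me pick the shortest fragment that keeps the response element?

Repeat the measurement before choosing bait. Background accumulated overnight can bury most reporter induction in cells that still respond, making active and inactive fragments look alike even after baseline correction.

Transfect in the morning, supply 200 µM D-luciferin 6 hours after washing, and give 1 µM trans-zeatin or mock after an hour of readings. Compare fragments by both the ratio and the difference of treated and mock curve areas.

Since that schedule comes from one culture, first check nearby rest times with your full-length promoter. Then select the shortest fragment retaining clear induction.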